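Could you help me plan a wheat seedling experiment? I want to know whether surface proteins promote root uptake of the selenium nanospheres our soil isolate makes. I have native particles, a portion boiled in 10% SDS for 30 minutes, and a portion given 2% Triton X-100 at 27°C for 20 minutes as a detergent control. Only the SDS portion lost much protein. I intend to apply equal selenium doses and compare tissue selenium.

Establish whether your detergent control is still dispersed before dosing any plants. Although Triton spares more of the lipid-rich cap, it can produce more aggregation than boiling SDS. An uptake difference could then reflect cluster size or settling as well as protein.

1. Prepare all three groups from three independent batches, finishing each with two water washes.
2. Take triplicate readings of hydrodynamic diameter, polydispersity and zeta potential in water. Survey several electron microscopy fields, especially where polydispersity is high.
3. Scrutinize the SDS group equally. Its diameter may hold steady or climb as cap comes off, a discrepancy that remains unexplained even within a strain.
4. Independently quantify lipid, carbohydrate and protein per dry milligram of pelleted particles, since protein is only part of the cap.
5. Recheck dispersion in your growth solution, then compare uptake between groups of similar size. If size, charge or lipid changed along with protein, report that the protein effect cannot be isolated.

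Detergent responses vary among laboratories, so verify them for your isolate.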